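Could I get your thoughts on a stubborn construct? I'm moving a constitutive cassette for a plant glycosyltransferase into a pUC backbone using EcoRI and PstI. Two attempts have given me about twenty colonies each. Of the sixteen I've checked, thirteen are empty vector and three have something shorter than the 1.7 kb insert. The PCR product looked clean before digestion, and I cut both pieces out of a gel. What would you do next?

My best bet is that constitutive expression at pUC copy number is toxic, so you're recovering deletions and background. I'd move to a p15A or pSC101 backbone, grow at 30°C, and pick the small, late colonies too. If that fails, use a tightly repressed inducible promoter.

First, though, check the insert for internal EcoRI and PstI sites, and sequence the three short clones. Inserts ending at an internal site call for other enzymes or Gibson assembly, while varied promoter or coding deletions support toxicity.

The other candidate is poor ligation. Give the primers six bases beyond each site, dephosphorylate the vector, excise under blue light, and use a 3:1 molar excess of insert. Run vector-only and harmless-insert ligations alongside. If the harmless insert also fails, replace the enzymes and ligase buffer.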